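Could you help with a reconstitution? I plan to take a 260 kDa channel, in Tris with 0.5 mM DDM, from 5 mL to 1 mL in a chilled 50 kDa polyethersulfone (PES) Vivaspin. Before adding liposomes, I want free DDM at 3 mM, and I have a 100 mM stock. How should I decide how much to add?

Losing protein through the membrane is the usual fear, but at 260 kDa your channel is comfortably large. What concerns me is dosing on top of whatever a filter leaves behind. Size ratings don't reliably say which additives stay, so the baseline is easily wrong. If you assume that the 70 kDa micelles are trapped, you'll count on nearly four times the free DDM actually present, and add too little.

For reasons nobody has established, retention varies with device and starting concentration, and comparing micelle mass with cutoff won't predict it. Dilute DDM accumulates over 50 kDa regenerated cellulose or 30 kDa PES, but passes your device essentially freely.

Start from 0.5 mM, then. The top-up is (3 − 0.5) × 1 mL / (100 − 3), or about 26 µL. First confirm the baseline by spinning buffer alone and assaying feed, retentate and filtrate. If protein is abundant, assay the real concentrate as well, allowing for bound DDM.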